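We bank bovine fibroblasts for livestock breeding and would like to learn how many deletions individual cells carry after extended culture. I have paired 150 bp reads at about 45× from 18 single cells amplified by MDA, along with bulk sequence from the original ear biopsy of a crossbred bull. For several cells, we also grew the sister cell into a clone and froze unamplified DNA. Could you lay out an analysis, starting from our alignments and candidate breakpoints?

Use nearby heterozygous SNPs to distinguish deletions from chimeras formed during amplification. Ideally, a deleted chromosome copy would yield no reference reads. Mapping and clipping mistakes create a few anyway, and rejecting all such sites would leave you only about 70% of true events. Steps 2 and 5 therefore matter most.

1. Rescore reads against a consensus of each breakpoint's clipped bases. Support means over 70% identity, with either clipping within 3 bp or an unclipped alignment that mismatches the reference. Flanking pairs also count when inserts are more than three standard deviations above average.

2. With at least two supporting reads, assign the deletion to the SNP allele having more support. Let one contrary read on that haplotype pass. Two contrary reads, or any deletion read on the opposite haplotype, at any linked SNP, disqualify it.

3. Eliminate sites where inverted pairs exceed 40% of supporting pairs, or where enclosed heterozygous SNPs average above 10% minor allele fraction.

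4. Subtract the biopsy's germline deletions and sites it covers inadequately.

5. Offset the leniency of step 2 separately in every cell. Divide candidates having c supporting reads by genomic positions having c phaseable reads to get T(c). Fit T(c) = k1 + k2·exp(−k3(c−2)) with no negative parameters. The constant represents real deletions and the exponential represents errors. Retain calls from the lowest threshold where summed errors, from there upward, are under 10% of summed T. Omit cells that fail to fit or show no decline.

6. Extrapolate k1 to the genome, since raw counts miss everything unphaseable.

These settings may need adjusting for cattle. Test recovery of the bull's phaseable heterozygous germline deletions, allowing zero and then one violation, and repeat if depth or chemistry changes. Check precision against your sister clones, because rereading amplified DNA reproduces early chimeras. The approach is best supported below 100 bp, so treat kilobase events as provisional, particularly with junction homology, and inspect them for reduced depth and lost heterozygosity.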